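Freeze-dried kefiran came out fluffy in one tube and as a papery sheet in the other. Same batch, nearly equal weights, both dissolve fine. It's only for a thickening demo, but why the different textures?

Most likely the two tubes froze differently. The dried solid is a cast of the spaces between the ice crystals, so fast freezing gives small crystals and a fine, fluffy network, while slow freezing gives large crystals that press the polymer into sheets. One tube touching a cold shelf while the other sat in a rack can be enough. A tube frozen on its side can also leave a thin layer that peels off like paper.

The next possibility is that the same mass was in different volumes of water, since dilute solutions dry wispy and concentrated ones dry denser. Otherwise, one tube may have partly thawed during loading or drying and collapsed into a film. You can usually tell by looking: matte, layered flakes filling roughly the original volume point to freezing, whereas a shrunken, glossy or translucent skin points to melting.

Nothing is wrong for your purposes. Similar weights and easy dissolving suggest you have the same material in both, and the texture stops mattering once it is back in water. I would pool them and carry on.

For the demo, try a small portion at about 2% (0.2 g in 10 mL). Sprinkle it into stirred water at 60 to 80°C, then let it cool before comparing it with plain water. Kefiran is a fairly modest thickener, so go up to 3 or 4% if it looks underwhelming. Timing how long each liquid takes to drain from a syringe barrel shows the difference better than pouring does.

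If you want matching fluff next time, use equal volumes of one solution, about 1 cm deep, freeze them side by side as cold as you can, and get them under vacuum before they soften.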